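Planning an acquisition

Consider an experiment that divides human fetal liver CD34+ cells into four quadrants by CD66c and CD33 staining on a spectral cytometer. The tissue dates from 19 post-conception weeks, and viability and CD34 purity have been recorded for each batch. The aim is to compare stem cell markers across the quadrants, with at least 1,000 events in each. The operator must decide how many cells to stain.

The smallest quadrant sets the requirement, and here it may be the double-negative one. Postnatal marrow suggests that CD66c-positive progenitors will be scarce, but at this fetal age both CD66c and CD33 label much of the liver CD34+ population. Budgeting for plentiful negatives can leave that quadrant badly undersampled.

Stain a small Fc-blocked aliquot first, with the two antibodies in separate channels and boundaries drawn from fetal fluorescence-minus-one controls. Read all four frequencies directly, since multiplying single-marker percentages ignores any correlation. Then calculate:

Starting cells = desired events ÷ (smallest quadrant frequency × viability × CD34 purity × recovery).

If the frequency were 0.05, viability 0.8, purity 0.5 and recovery 0.5, collecting 1,000 events would take 100,000 cells. These values only illustrate the arithmetic. Existing evidence supplies no reference percentages, so measure them with your own clones and donors.

Use the same aliquot to locate CD34+CD38−CD45RA−CD90+ cells across all quadrants. They may lie in the positive ones, which should therefore be neither discarded nor labeled committed on staining alone.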